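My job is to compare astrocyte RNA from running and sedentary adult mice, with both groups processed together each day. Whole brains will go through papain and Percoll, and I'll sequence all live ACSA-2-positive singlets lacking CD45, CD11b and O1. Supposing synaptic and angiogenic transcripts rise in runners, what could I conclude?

Batch effects are the obvious worry, but processing the groups together covers that. What bothers me is assigning a change to one cell type on one label's authority. Labels often reach other populations, whose behaviour is then misattributed. The astrocyte gene-deletion line Aldh1l1-CreERT2, for instance, also acts in Schwann cells of tongue nerves.

Here the extra population is ACSA-2-intermediate. If runners yield more of it, I could mistake a different mixture for astrocytes switching on new genes.

So I could claim only a change in astrocyte-enriched material. Intermediate events carry neuronal and endothelial RNA past my exclusions, however badly adult neurons survive. I'll divide intermediate events by all collected events for each sample, and see whether that fraction tracks running, Snap25 or Pecam1. To validate any rise, I'll sort fresh brains for ACSA-2-high cells only, using the two populations' distinct scatter to separate them, and confirm that both markers are very low.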